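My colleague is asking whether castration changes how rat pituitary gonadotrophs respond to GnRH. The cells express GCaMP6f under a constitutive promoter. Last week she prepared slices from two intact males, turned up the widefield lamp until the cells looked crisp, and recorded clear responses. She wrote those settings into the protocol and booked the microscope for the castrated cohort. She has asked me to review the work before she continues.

The protocol needs a pilot in castrated tissue too. A constitutive promoter does not fix resting brightness, which also depends on calcium. Mouse arcuate kisspeptin neurons can be severalfold brighter after gonadectomy without evidently more indicator or more frequent events. Whether rat gonadotrophs behave likewise needs testing.

She should compare both groups at one nonsaturating setting, then apply her strongest GnRH dose and inspect raw peaks, because clipping would understate responses. If no setting serves both, she should keep exposure and gain constant, adjust illumination to match baselines, and log the delivered power.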